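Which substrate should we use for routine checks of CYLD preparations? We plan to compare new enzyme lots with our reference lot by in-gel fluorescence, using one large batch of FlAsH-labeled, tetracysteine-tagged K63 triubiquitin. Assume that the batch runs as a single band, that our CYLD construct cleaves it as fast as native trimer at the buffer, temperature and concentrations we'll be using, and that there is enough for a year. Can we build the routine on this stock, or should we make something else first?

The bands in such a scan come from dye held on the tagged ubiquitin. As the enzyme shortens the trimer, fluorescence moves into the smaller species that retain the tag. What you measure is therefore cleavage of labeled chains, and it represents native cleavage when the two proceed at similar rates.

They don't always. With the USP54 catalytic domain, FlAsH labeling of K63 triubiquitin holds cleavage back and makes the enzyme look feeble. A lag of that sort is the reason to rebuild a substrate. In your case, though, this batch matches native trimer with your construct under your assay conditions. That is exactly the evidence needed to keep a label, so you can set up the routine in the ordinary way.

1. Divide the chains into single-use aliquots and freeze them away from light, so that each lot meets the same material.

2. Measure the protein concentration of the new and reference lots by one method, and dilute both to your established working concentration.

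3. Start replicate reactions in your usual buffer, at your usual temperature and chain concentration. Include a tube without enzyme.

4. Withdraw samples at zero and at several early times, and stop them all in the same way, using a sample buffer that preserves the FlAsH signal.

5. Run both lots on one gel, and scan below detector saturation.

6. Subtract background and divide the trimer signal by the total signal in each lane. Fit a slope to the early, linear part of the decline.

7. Divide the new lot's slope by the reference slope, and judge that ratio against an acceptance range based on your replicate variation.

A lot that comes out slow in this test really is less active than the reference, since both saw the same substrate. Keep your FlAsH stock and start aliquoting.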